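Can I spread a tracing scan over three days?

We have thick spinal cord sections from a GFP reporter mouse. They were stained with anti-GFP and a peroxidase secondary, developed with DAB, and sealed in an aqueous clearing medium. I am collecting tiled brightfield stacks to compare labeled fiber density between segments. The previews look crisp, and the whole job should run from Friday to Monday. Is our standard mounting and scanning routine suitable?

Your images arise from light being absorbed by a stable DAB deposit wherever the antibody found GFP. Long scans become misleading when the signal is GFP's own fluorescence, which bleaches and fades until late tiles seem to contain fewer fibers. In aqueous-cleared tissue, that calls for 1% (w/w) EDTP (Quadrol) in the matching solution, gel and bath. Your brightfield signal does not depend on GFP remaining fluorescent, so the additive has nothing to protect. Use your standard mount, hold illumination constant, apply the usual flat-field correction, and compare the segments.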